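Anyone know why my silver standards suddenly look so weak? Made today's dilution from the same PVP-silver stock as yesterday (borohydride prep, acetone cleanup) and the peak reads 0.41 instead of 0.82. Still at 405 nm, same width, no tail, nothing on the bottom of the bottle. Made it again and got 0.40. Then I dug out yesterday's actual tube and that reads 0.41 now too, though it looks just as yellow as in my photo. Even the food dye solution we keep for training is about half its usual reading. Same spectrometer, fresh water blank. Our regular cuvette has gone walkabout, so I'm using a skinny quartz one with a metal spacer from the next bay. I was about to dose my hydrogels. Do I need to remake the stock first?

No, keep your stock. The borrowed cuvette almost certainly has a 5 mm path length instead of the usual 10 mm, which is why it needs a spacer. Half the path gives half the absorbance, just as you see for both silver dilutions and the food dye. The unchanged peak position and width also indicate that the particles are fine.

1. Check the cuvette for a path length marking, or ask its owner. The dimension that matters is the internal distance along the beam.
2. If it's unmarked, borrow a 10 mm cuvette, blank it with water and reread yesterday's tube. Disposable plastic is fine at 405 nm, and you should get about 0.82.
3. Once you've confirmed 5 mm, multiply today's readings by two. That gives 0.82 and 0.80, in good agreement with yesterday.

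Then dose your hydrogels with the volume you originally planned. If your spreadsheet calculates concentration from absorbance, enter either the 0.5 cm path length or the doubled reading, since leaving it uncorrected would have you adding twice the silver you need.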